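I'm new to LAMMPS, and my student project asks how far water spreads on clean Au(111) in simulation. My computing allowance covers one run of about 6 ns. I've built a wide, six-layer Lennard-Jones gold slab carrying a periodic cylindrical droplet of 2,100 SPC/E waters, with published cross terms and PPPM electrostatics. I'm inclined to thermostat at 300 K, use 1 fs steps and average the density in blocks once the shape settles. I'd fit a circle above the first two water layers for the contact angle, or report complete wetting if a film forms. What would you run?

Clean gold attracts water strongly, so I would expect a low angle or a film, although the outcome depends on your cross terms. That makes time the main risk. Spreading slows as a droplet flattens, and an edge that is still creeping could give too large an angle. Water moves quickly on a smooth Lennard-Jones surface, so 6 ns is probably enough, and your block averages will reveal any continuing drift.

The droplet could also meet its periodic image and look like a film simply because it ran out of room. Your wide slab makes that unlikely unless the angle is very low, and the density maps would show the edges meeting. If the water has flattened to one or two layers, complete wetting is a fair reading, and the distance covered then reflects your water supply and box size more than the gold.

The usual fitting problems are already handled. A cylinder has straight contact lines, which removes the main line-tension bias of a small spherical drop, and excluding the first two layers keeps the ordered water from distorting your circle. Six gold layers are about 1.2 nm deep, enough for a typical cutoff. This gold cannot polarise, but that limits what your result describes without giving you a reason to disturb published cross terms. A 1 fs step is conservative for rigid SPC/E, and your existing settings leave little risk of unstable integration.

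I would run it as you have planned, at 300 K with 1 fs steps and the water held rigid as SPC/E requires. Use the settled blocks for the angle and its uncertainty, or report complete wetting for this model if a film forms. Should the cap still be flattening at the end, its last angle is an upper bound.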